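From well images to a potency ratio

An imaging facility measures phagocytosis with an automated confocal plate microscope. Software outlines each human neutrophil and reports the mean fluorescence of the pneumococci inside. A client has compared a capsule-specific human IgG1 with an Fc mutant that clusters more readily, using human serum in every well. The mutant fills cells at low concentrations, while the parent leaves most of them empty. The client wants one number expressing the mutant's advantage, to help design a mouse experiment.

Measure that number in 2.5% serum from the intended mouse strain, with its own heat-inactivated control. The reason follows from how the signal arises.

Antibody binds capsule, bound antibody activates complement, and deposited complement promotes ingestion. As a simple model, write uptake above background as U = f(e × c). Here c is antibody concentration, e is its effectiveness in that serum, and f is an increasing response curve. Equal uptake within one serum requires

e(parent) × c(parent) = e(mutant) × c(mutant).

The advantage is therefore

A = c(parent) / c(mutant) = e(mutant) / e(parent).

Because e depends on both the Fc and the complement it meets, the serum does not cancel. A parent with tiny e in human serum gives a huge A. That same parent can be effective in mouse serum and protect mice, making the relevant A much smaller. Better imaging cannot correct this, and normalizing to the parent conceals the changing denominator.

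To obtain A, proceed as follows.

1. Verify equal binding and prepare twofold dilutions from about 8 µg/mL.
2. Use 2.5% mouse serum beside 2.5% IgG/IgM-depleted pooled human serum. This suffices for human neutrophils, so add more mouse serum only if a positive control barely exceeds background.
3. In both sera, run no antibody, irrelevant IgG1, and each candidate with heated serum (56°C, 30 minutes). Heating should eliminate the complement-dependent signal.
4. Opsonize fluorescent bacteria, preferably the challenge strain, at 37°C for 20 minutes. Add one neutrophil per ten bacteria, shake for 30 minutes, fix, and confirm internalization in optical sections.
5. Calculate A from raw curves for each serum, giving a lower bound if the parent never matches the chosen uptake.

Mouse curves guide animal selection. Human curves, confirmed in 5% normal serum, indicate clinical promise. Prefer candidates active in both.

The model does not establish a protective dose, and experimental support is confined to one antibody family, where the concern is a narrower lead for the mutant. Test the parent at one and about three times the mutant's dose, assessing bacteremia and survival in each sex.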